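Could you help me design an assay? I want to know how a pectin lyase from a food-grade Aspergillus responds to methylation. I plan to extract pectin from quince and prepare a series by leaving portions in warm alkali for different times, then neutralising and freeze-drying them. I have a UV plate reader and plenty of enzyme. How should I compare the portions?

The treatment that sets your variable may change something else in step with it. If both changes reach the readout, the one you recorded gets all the credit.

Yeast geneticists face this when they use volume gained before division as a measure of waiting. Slow growers gain less in the same time, and so appear to commit early.

Your equivalent of growth rate is chain length, since warm alkali breaks pectin as well as removing esters. Several bacterial lyases are faster on shorter pectins. That is a correlation, and only a suspicion for your fungal enzyme, but it would flatter your least methylated portions and understate the need for esters.

Length can predict lyase activity better than methylation does, so run every portion on size-exclusion chromatography against pullulan, and measure its methylation. If size falls along the series, regression won't untangle the two. Remake the portions gently in the cold, and confirm that their size profiles match. Then measure initial rates at 235 nm from 0.01 to 2 mg/mL. Methylation often influences Km much more than Vmax, so a ranking at one concentration may disappear or reverse at another. Compare Km and Vmax/Km, reporting only the latter if the curves don't approach saturation.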